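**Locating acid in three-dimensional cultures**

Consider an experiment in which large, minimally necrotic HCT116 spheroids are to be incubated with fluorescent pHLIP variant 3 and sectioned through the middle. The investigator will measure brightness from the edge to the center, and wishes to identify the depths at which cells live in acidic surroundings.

Such images arise from two processes: the peptide inserts into membranes in acid, and it labels the rim nonspecifically. Instead of fading inward, fluorescence is moderate over the outer 50 µm, dips at 50-100 µm and is much stronger in the core. Reading all of it as acidity misclassifies the rim.

The non-inserting control K-pHLIP distinguishes the two, marking the rim about equally but sparing the core. Treat separate spheroids with each peptide, beginning with 2 µM for 24 hours. Image at unchanged gain and exposure, and accept as acidic only the depths marked exclusively by pHLIP.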